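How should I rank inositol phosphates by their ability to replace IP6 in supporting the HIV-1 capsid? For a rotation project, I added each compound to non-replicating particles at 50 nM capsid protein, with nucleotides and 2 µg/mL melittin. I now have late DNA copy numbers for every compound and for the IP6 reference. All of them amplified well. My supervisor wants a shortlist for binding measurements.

Most people would normalize to the IP6 wells and sort. However, below around 2.5 µg/mL melittin, late DNA may form without any supplement, possibly because retained membrane steadies the capsid. Inactive compounds could then look effective. The evidence is modest, so compare buffer alone against 40 µM IP6 across 1–20 µg/mL melittin, trying 10 first and including no-dNTP controls. Choose a dose where the IP6-to-buffer ratio of late copies reaches a high plateau and the IP6 wells remain productive. Retest your compounds there before shortlisting any.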